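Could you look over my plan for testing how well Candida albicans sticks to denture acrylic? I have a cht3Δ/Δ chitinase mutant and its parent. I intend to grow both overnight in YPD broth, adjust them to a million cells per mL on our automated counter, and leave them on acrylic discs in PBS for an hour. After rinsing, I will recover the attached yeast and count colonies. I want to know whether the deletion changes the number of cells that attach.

Change how you grow the inoculum. In YPD broth, at either 30°C or 37°C, daughters lacking Cht3 stay joined to their mothers. Your counter and your plates will score each cluster once, so four cells per particle means four times the intended load. Sonication may leave those connections intact.

The defect depends on growth conditions, so prepare both strains this way:

1. Streak on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v) and grow for 24 hours at 30°C.
2. Restreak on a fresh Winge plate and grow for 14 hours at 30°C.
3. Scrape off the cells, wash them and suspend them in PBS, with no broth step.
4. Inspect a few hundred particles per strain and divide cell bodies by particles. Adjust the concentrations once both strains give similar values, with mostly singles and budding pairs.

That inspection matters because the evidence for normal separation on this agar is limited and qualitative. Report the medium and growth phase with your adhesion results, since plate-grown walls may differ from broth-grown ones.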